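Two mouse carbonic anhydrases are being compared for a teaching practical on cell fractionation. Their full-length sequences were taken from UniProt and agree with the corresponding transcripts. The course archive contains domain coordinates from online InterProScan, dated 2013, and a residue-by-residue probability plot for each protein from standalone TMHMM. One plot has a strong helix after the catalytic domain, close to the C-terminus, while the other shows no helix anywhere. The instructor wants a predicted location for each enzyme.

A hasty reading of old InterProScan output can call an anchored enzyme soluble. Whether that could happen here follows from how a negative arises.

A helix is reported only if the predictor runs, the sequence contains the segment, and the predictor recognizes it. Silence is informative only when the first two conditions can be checked. Around 2013, the first could fail online for exact UniProt matches, which apparently received stored results stripped of licensed predictors. Changing one residue broke the match and restored the helices. It follows that such negatives require either a forced recalculation or a direct run of the predictor.

Here the plots came from standalone TMHMM, which computes its probabilities from the submitted residues. The flat plot is therefore a real negative. InterProScan supplied only domain coordinates, which the omission did not affect, and the transcripts rule out missing ends.

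The instructor can use the archive without rerunning anything. The enzyme with the C-terminal helix is predicted to be membrane-anchored, and the other is predicted to be soluble.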